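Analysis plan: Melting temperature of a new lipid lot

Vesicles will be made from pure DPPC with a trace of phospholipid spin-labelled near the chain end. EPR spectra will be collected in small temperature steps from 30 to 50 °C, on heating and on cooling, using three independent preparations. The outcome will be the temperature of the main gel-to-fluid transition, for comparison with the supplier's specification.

The analysis will locate the abrupt change in the probe's line shape. For each spectrum, we will measure the central linewidth and plot it against sample temperature. The midpoint of the sharp step will be taken as the transition. Heating and cooling scans will be analysed separately to reveal any lag, and the spread among preparations will provide the uncertainty.

We considered whether the host's motion needs its own calculation. That need arises when a probe's slowdown with cholesterol is attributed to the surrounding lipid. In simulated fluid DPPC, a carbon-5 nitroxide slows about twofold while the host segment gains order with nearly unchanged effective time. Results differ between labs, so a study making that attribution should check its own system by fitting order and time for matched probe and host axes.

Our samples contain no cholesterol, and our outcome is a temperature. Melting changes the line shape whether it acts through order, rate or both, and no correlation time is assigned to the host. We will therefore report the midpoint directly from the spectra, without simulations.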